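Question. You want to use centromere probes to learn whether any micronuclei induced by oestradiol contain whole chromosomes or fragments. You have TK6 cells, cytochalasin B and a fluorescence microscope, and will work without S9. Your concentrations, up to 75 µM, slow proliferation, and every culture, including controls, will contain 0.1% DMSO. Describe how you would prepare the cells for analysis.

Model answer. Solvent effects are an obvious concern, but DMSO is low and equal throughout.

The real difficulty is that the agent impedes a process needed to display its effect. Under such conditions, conventional timing samples too soon and underestimates the eventual yield. Similarly, a chaperone can delay the assembly of refolded enzyme subunits, so that early rates suggest little has refolded.

Here the impeded process is division, which probably has to occur with oestradiol present. A conventional one-day treatment could supply mainly spontaneous micronuclei, whose contents would be wrongly attributed to the hormone.

Neither cytotoxic dosing nor subsequent recovery compensates for so short an exposure. I would therefore seed at 100,000 cells/mL, dose the following day, and treat for 48 hours at closely spaced concentrations, with the highest near 50% relative population doubling. After washout, I would give 23 hours in 4.5 µg/mL cytochalasin B, keeping cultures below one million cells/mL throughout. I would confirm an increase in micronuclei over time-matched controls before interpreting centromere signals.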